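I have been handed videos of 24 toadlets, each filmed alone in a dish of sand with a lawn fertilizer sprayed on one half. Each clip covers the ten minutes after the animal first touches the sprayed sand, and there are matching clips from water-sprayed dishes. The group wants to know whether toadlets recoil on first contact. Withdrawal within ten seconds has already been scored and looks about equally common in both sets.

Are these clips long enough? Brief recordings mislead when the question is where toads spend their day, since a resting preference can take hours to appear. Here, though, the question is whether they recoil at first touch, and every clip contains that whole event. Filming overnight would add nothing to it.

I will count the animals that withdrew in each group, compare the proportions with Fisher's exact test, and report the difference with its confidence interval as the immediate response to contact.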